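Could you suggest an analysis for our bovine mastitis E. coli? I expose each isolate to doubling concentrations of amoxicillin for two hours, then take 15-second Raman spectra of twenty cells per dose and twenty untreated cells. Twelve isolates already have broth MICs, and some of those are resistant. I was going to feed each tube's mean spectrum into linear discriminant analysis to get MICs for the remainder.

I would make the cell your unit of analysis. Amoxicillin near the MIC can push susceptible cells in either direction along one nucleic-acid-versus-protein signature while leaving others unmoved. Suppose seven of your twenty go up and six go equally far down. Thirteen have responded, yet the mean retains just one twentieth of a single cell's shift, so the tube looks resistant. Linear discriminant analysis on individual cells would still miss one side.

Start by correcting and normalising the spectra, then subtract that isolate's same-day untreated mean from every cell, controls included. Using your known susceptible isolates, teach a radial-kernel support vector machine to distinguish untreated cells from those at inhibitory doses. Choose its cost and kernel width within the training folds.

Next, give each new cell one vote. Your MIC estimate is the concentration at which affected cells become the majority, although the dilution beneath it may waver.

This has not been widely validated. Withhold entire days and isolates, run your original analysis alongside it, and verify that resistant isolates read as unaffected below their MICs.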